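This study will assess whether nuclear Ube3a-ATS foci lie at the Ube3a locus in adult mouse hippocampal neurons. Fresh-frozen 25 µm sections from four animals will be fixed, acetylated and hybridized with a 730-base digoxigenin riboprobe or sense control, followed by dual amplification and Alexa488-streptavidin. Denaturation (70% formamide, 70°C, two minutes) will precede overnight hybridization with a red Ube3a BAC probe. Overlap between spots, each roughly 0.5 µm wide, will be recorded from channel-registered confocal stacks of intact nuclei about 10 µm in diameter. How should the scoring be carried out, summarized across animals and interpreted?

Because each spot is much larger than the molecules it marks, unrelated signals could occasionally overlap. In a 10 µm nucleus, however, a randomly placed focus falls within 0.5 µm of either Ube3a allele only about 0.2% of the time. Allowing for axial blur and excluded nucleolar volume raises this to roughly 1% at most, so chance cannot explain frequent overlap scored in three dimensions.

About 50–100 complete neuronal nuclei per animal will be scored, with spots identified independently in each channel and the RNA threshold set from sense controls. An RNA focus will count as overlapping when its centre lies within 0.5 µm of a BAC spot's centre. The percentages of nuclei containing a focus and of foci overlapping a BAC spot will be reported for each mouse, then as the mean and range of the four animals.

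Overlap of most foci in every animal will establish that Ube3a-ATS foci lie at the Ube3a locus, at confocal resolution. One focus on one of two alleles is the pattern expected from paternal expression, whereas consistently separate spots would indicate accumulation elsewhere.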